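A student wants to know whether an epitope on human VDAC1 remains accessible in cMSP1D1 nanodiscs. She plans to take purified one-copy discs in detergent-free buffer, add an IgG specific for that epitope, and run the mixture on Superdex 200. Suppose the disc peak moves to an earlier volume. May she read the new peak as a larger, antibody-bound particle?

**1. When does elution position give the wrong idea about VDAC1 nanodiscs?**

It misleads when it is used to decide how many channels were incorporated during assembly. With refolded human VDAC1, cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80, run on Superdex 200 in 100 mM NaCl, discs with two channels leave the column after discs with one. They appear about where the mostly one-channel discs made with cMSP1D1ΔH5 do. Such peaks should be kept separate and their copies counted, for example by cryo-EM.

**2. Does that problem affect her interpretation?**

It does not, because her discs are already assembled and purified, with a known copy number, before the antibody arrives. An IgG adds about 150 kDa to the outside of an existing particle and increases its hydrodynamic size. She is comparing the same discs with and without an attachment. Whatever causes the unexpected order among assembly products, an earlier peak here has its usual meaning of a larger complex.

**3. How should she carry out and interpret the experiment?**

She should divide the disc stock in two, incubating one half with a modest molar excess of IgG and the other with the same volume of buffer. Next, she should run both on the same column, keeping the injection volume, buffer and flow rate constant. A run of IgG alone locates the free antibody, and discs mixed with an unrelated IgG provide the routine specificity control.

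She should then overlay the traces, looking for loss of the original disc peak as the earlier one appears. Finally, she should run the shifted fractions on SDS-PAGE to see VDAC1, scaffold and antibody together. There is no need to count the barrels again. She should assign the earlier peak to the antibody-disc complex and conclude that the epitope is accessible in the shifted discs.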